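Two substances that finish a separation together are usually recorded as whichever one was expected. Self-cutting DNA, for example, is selected by collecting shortened strands from a gel. Leftover salt lets some intact strands fold tightly and run just as fast, so they pass for cut products and activity reads high.

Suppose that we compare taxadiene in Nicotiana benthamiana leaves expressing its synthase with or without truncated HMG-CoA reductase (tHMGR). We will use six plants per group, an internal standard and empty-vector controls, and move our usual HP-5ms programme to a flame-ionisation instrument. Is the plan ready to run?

Here too, position alone identifies the product, so anything arriving with it is added in.

| DNA selection | Leaf assay |
|---|---|
| Gel position | Retention time |
| Cut strand | Taxadiene |
| Folded strand | Host compound |
| False catalysis | False yield gain |

The plan needs changing. In this plant HMGR, particularly tHMGR, raises a native compound about 0.1 minute ahead of taxadiene. Flame ionisation should count both, and even m/z 272, 257, 122 and 107 are shared. Heating can unfold the DNA, but these two compounds must be separated.

Add a tHMGR-only group, and examine it by full-scan GC-MS for the distinguishing ions 218, 203, 175 and 147. Then adjust your programme until mixed tHMGR-only and synthase-only extracts give two resolved peaks on the flame-ionisation instrument.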